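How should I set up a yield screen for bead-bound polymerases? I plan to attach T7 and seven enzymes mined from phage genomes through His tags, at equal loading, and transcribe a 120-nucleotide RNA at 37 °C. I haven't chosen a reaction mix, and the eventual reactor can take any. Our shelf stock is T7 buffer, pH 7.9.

**Best answer:** You're ranking unlike candidates, and the handiest conditions were developed for just one. Such defaults shortchange whatever works best elsewhere. In cell-fusion assays, a schedule suited to an intact receptor understates what a shortened, peptide-repaired one can do, probably because it engages more slowly. Your shelf stock could similarly cost you a good enzyme.

In solution, mined phage polymerases can have a sharp optimum near pH 6.5. Standard buffer then reads two- to sixfold low, and testing down to 7.0 misses most of that. Examples are few, and beads might shift the optimum, so check directly. Screen every bead preparation in 40 mM MES at 6.5 and HEPES at 7.5, quantify the purified RNA, and rank each by its better yield.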